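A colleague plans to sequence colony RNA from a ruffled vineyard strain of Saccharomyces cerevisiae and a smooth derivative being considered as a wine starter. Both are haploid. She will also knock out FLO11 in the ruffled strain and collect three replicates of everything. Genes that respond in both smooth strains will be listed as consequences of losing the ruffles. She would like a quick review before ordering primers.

A FLO11 knockout is the customary smooth control, but used alone it can credit smoothness with far too much. In strain F45, deleting CIS3 also gives smooth colonies, with much less expression change than deleting FLO11. Her vineyard strain needs checking for the same contrast.

The cause is unsettled. Flo11 loss might feed back on morphology signaling, or lost adhesion might repack cells and alter their nutrient and oxygen supply. In the second case, cis3Δ could understate the contribution of internal architecture. Neither possibility changes the advice for a question about visible ruffles.

She should grow two independent isolates of each deletion beside the parent and run replicated RT-qPCR for FLO11, TEC1, MGA1, FLO10 and her own targets. That reveals whether the control matters, without explaining why. If cis3Δ stays ruffled or loses most of its FLO11 transcript, she needs another control. If both are smooth and agree, either serves for those genes. If both are smooth but disagree, the one nearer the parent is her first choice for the estimate. In both cases, she should sequence both deletions.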